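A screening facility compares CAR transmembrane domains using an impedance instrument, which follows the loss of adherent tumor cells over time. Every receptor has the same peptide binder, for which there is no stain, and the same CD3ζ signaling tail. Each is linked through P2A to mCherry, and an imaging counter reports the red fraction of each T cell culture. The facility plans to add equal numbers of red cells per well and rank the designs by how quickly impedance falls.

Measure each CAR by anti-CD3ζ western blot before using red counts to set cell numbers. The reason follows from how the signals are produced.

Let f be the red fraction and r the average amount of CAR per red cell. A well with N T cells contains Nf transduced cells. Killing depends on that number, on r, and on how well the receptor works. Fixing Nf isolates receptor performance only if r is comparable across designs. However, P2A yields separate proteins with separate fates, so r can approach zero in one construct while f stays high. How commonly this occurs is not established, and r must therefore be measured.

In a lysate of n cells, CAR signal C is proportional to nfr, while loading-control signal L is roughly proportional to n. Hence C/L is proportional to fr, and:

Relative CAR per transduced cell ≈ (C/L)/f.

To obtain these terms, measure f around day five and lyse about five million washed cells per design. Include donor-matched untransduced cells and, where available, a known expressing CAR and mCherry-free versions. Separate equal protein amounts on a reducing gel and probe the cytoplasmic region of CD3ζ, beginning near 0.2 µg/mL. Take L from GAPDH, using a different antibody species and fluorescence channel to distinguish it from small CARs.

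Endogenous CD3ζ should appear near 16 kDa throughout. Take C from the transduction-specific band at approximately 0.11 kDa per residue plus glycosylation. A much heavier species may be an uncleaved mCherry fusion. The proportionalities require unsaturated bands, and the result has no validated cutoff and does not establish surface display.

When the values are comparable, equalize f with untransduced cells and set effector-to-target ratios from Nf. When they differ substantially, report the impedance ranking as confounded. When C is nearly absent despite good mCherry and endogenous CD3ζ, expression has failed, and raising N cannot raise r. Sequence that plasmid and test it without the marker cassette. If expression and function return, compare the designs in that format or in another shared format verified the same way.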